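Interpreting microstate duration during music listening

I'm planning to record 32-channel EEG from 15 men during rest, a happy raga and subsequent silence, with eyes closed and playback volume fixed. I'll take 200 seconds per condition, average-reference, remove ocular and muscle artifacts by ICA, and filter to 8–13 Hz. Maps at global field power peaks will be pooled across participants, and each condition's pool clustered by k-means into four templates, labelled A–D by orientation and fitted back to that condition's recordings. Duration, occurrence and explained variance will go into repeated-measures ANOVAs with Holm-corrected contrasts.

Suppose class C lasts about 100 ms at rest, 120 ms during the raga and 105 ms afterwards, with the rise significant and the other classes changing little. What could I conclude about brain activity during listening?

You could conclude that the alpha-band scalp pattern labelled C stays stable about 20% longer per episode during the raga, returning most of the way to baseline afterwards. That suggests the brain dwells longer in the coordinated activity generating that pattern.

Separate clustering would undermine this if C were a substantially different map during music. Here, though, the same men wear the same electrodes with eyes closed throughout, and each pool holds roughly 60,000 peaks (about 20 per second, for 200 seconds, in 15 people). Under those conditions, the four dominant maps should be very similar, which you will see when labelling them. Swapped labels, or a C template shifted enough to capture a neighbour's time, would also tend to produce an opposing change in another class, and yours change little. Mismatch is therefore an unlikely explanation.

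Report a selective, largely reversible lengthening of class C during listening, from 100 to 120 ms, with the confidence interval and Holm-corrected contrast.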